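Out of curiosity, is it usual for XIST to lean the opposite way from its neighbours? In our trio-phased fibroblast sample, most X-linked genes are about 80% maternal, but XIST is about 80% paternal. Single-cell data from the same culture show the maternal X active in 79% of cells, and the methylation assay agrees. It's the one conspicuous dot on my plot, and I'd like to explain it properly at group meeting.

Yes, that's exactly what you should see. XIST is expressed from the inactive X, which its RNA coats and helps silence, whereas most X-linked genes are expressed from the active one.

For group meeting, you could describe the culture as two populations:

- In about 80% of cells, the maternal X is active, so ordinary X-linked transcripts are maternal and XIST is paternal.
- In the other 20%, the paternal X is active and XIST is maternal.

Bulk sequencing adds these together, giving the mirror image you found, in close agreement with your 79% single-cell figure and the methylation result. Label the dot "XIST, expressed from the inactive X" and draw guide lines at 79% and 21% maternal, so everyone can see it lands where predicted.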